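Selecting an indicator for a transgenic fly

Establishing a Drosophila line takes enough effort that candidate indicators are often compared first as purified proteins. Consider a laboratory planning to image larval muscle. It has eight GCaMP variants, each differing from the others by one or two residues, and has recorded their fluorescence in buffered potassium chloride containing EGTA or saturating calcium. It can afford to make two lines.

The customary choice is the pair with the largest fold changes, but these were measured without the magnesium present in muscle. At millimolar levels, Mg²⁺ can increase calcium-free fluorescence severalfold while saturated fluorescence holds steady. One residue can greatly alter this increase, so no shared correction works. Before eliminating candidates, repeat both readings with about 1 mM free Mg²⁺, accounting for chelation and matching protein concentration and cytosolic pH. Rank by the new saturated-to-calcium-free ratio. Because few indicators have been characterized this way, verify the choice by comparing both lines in muscle.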